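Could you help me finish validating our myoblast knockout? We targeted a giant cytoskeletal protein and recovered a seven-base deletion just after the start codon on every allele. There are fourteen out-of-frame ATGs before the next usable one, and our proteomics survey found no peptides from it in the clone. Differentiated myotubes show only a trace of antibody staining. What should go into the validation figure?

Build the figure around an independent null, because that trace may be real. Edits like yours can retain up to about a tenth of normal protein, and neither fourteen out-of-frame ATGs nor missing peptides excludes this. Evidence for that amount is narrow, so measure yours.

First, delete the whole gene, confirming the locus structure and transcript loss. Next, stain wild-type, frameshift and deletion myotubes together. Finally, subtract the deletion's mean unsaturated intensity from the other two and divide frameshift by wild type. Pending that result, label your clone "strongly reduced expression."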